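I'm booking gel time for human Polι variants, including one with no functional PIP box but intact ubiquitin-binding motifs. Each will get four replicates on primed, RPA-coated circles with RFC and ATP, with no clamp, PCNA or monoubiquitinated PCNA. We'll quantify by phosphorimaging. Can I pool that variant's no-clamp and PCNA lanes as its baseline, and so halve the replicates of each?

Pooling assumes that a factor becomes invisible once its binding site is deleted. Yet a factor that sits on the substrate is still there, and may impede an enzyme that cannot engage it.

If loaded PCNA impedes your variant, the pooled baseline will be too low. You would hide the inhibition, and might read an unchanged ubiquitinated lane as a partial rescue.

For Polι this is only a suspicion. In human Polη, however, removing all three PIP boxes makes both clamps inhibitory, apparently because the loaded ring blocks access to the primer. An intact ubiquitin-binding domain cannot stimulate that enzyme without a box.

Book all four replicates of all three conditions. Run a pilot first, choosing a time that gives a clear, unsaturated no-clamp signal, and include wild type to verify loading. Measure the fraction of primers extended past a fixed length, and divide each clamp value by the variant's own no-clamp value. Let the analysis detect changes in either direction, and don't discard ratios below one as failed reactions.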